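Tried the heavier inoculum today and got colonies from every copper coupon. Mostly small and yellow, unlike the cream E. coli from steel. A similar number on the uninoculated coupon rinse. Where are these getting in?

They're most likely arriving on the copper coupons, with the recovery liquid next in line. Similar numbers from the uninoculated coupon effectively clear your inoculum. The steel doesn't clear the liquid, though, because dilution or abundant E. coli could hide a few yellow colonies.

To locate the source, plate the recovery liquid alone, liquid taken through the whole procedure without a coupon (including forceps and any film or beads), and a coupon rinsed in a fresh sterile batch. Add an unopened agar plate. Use your usual volume and incubation, then leave them two more days on the bench, as yellow environmental bacteria often grow slowly.

If only the coupon rinse grows, look at polishing materials, rinse water and storage. Wash the coupons in detergent, rinse in sterile water, soak in 70% ethanol for ten minutes and dry in a sterile dish. If the liquid or handling blank grows, replace the liquid or autoclave the tools, respectively. Growth on the unopened plate means new agar. Stubborn coupons can be autoclaved, but treat them all alike because it changes the oxide.

Don't count the yellow colonies as survivors. Streak a few beside your E. coli on MacConkey to check they differ, and repeat the run. If there were no cream colonies from copper, your E. coli is still below detection, so shorten the exposure next.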